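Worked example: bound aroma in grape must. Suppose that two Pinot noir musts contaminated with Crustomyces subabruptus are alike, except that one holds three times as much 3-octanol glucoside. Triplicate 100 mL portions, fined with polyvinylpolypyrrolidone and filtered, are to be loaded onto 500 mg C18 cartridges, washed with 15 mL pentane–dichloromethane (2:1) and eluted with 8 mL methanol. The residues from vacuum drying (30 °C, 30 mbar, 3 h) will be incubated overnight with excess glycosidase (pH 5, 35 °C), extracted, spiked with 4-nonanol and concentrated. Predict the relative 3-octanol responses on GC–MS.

The ratio survives if each step recovers the same fraction from both musts and little 3-octanol comes from elsewhere. Polyvinylpolypyrrolidone mainly binds phenolics and has little affinity for a small alkyl glucoside. The octyl chain holds the glucoside on C18, while its sugar keeps it from moving appreciably in pentane–dichloromethane. Methanol elutes it, and it is involatile during drying.

The main concern is free 3-octanol, a common fungal volatile that C18 also retains. An equal background in both samples would compress the ratio, and one matching the lower must's bound pool would turn 3:1 into 2:1. However, the organic wash should strip most of the free alcohol, and drying removes some more. Neither these mild conditions nor the solvents should generate it, and a glycosidase preparation is unlikely to supply much. A portion incubated without enzyme and an enzyme-only blank would show any remainder.

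With no water rinse listed, some must sugar will also reach the eluate, and glucose inhibits many glucosidases. The carryover is limited to the liquid held in the cartridge and is alike in both samples, so with excess enzyme overnight it should at most lower both yields similarly. Rinsing with water after loading would be a cheap refinement.

Finally, the released alcohol can evaporate or escape extraction before 4-nonanol is added, and the standard cannot correct for that. In closed vials these losses should be modest and proportional, while the chemically similar standard tracks losses during concentration reasonably well. Absolute recovery is affected much more than the comparison.

Expect the richer must to give about three times the 3-octanol response, normalised to 4-nonanol, with little signal in the absence of enzyme. This assumes that the glucoside is the main bound source of 3-octanol and that both peaks fall within the detector's linear range.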